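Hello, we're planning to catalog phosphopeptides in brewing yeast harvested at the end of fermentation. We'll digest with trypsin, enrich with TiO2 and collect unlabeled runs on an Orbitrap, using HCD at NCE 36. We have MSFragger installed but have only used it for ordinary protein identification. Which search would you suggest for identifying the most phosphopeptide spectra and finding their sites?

Try a fully labile search first. Leave phosphate out of the variable modifications, enable labile mode and set S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899 Da. Your energy removes much of the phosphate, and in human samples this yields about 15% more matches than the seemingly safer hybrid of both forms. To see whether yeast follows suit, search a few runs with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3, localizing afterwards with PTMProphet. Adopt 0:3 if it leads in matches without losing confident sites, and otherwise use the best remaining split.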